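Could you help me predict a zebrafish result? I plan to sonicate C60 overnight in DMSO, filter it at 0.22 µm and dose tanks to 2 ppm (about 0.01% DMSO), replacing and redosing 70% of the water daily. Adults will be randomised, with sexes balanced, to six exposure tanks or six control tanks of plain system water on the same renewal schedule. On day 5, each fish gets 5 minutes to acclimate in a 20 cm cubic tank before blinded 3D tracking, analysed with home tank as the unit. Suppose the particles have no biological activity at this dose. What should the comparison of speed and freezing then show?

If I imagine finding a convincing but false particle effect, I trace it to something that blinding and randomisation cannot catch: only the exposed tanks receive DMSO. Could that move speed or freezing? At 0.01%, it is roughly 1.4 mM, and redosing only the replacement water keeps it there. I would worry about adult behaviour at concentrations approaching 1%, about a hundred times higher. To show up here, it would have to shift tank means beyond the considerable normal variation in adult swimming, which seems unlikely. Bacteria could feed on the solvent, but 70% daily renewal should limit any fouling over five days.

I also wonder about the short acclimation. Fish may still be freezing from transfer after five minutes, but both groups get the same handling, so this adds scatter without favouring either.

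With inert particles, I therefore expect similar speed and freezing in both groups, with differences within ordinary tank-to-tank variation and confidence intervals that will most likely include zero. Adding 0.01% DMSO to the controls would make attribution cleaner, but its absence is unlikely to create an apparent effect.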